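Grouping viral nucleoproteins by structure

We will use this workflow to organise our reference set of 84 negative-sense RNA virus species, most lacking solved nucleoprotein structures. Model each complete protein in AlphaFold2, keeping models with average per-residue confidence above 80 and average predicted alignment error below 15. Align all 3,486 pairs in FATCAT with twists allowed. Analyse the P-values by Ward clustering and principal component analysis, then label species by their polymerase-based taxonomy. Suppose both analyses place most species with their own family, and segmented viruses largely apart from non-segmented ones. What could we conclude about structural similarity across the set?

Each sequence first becomes a predicted structure, leaving behind its RNA and neighbouring subunits. The main risk here is a wrong fold, especially for divergent viruses with few known homologues. To create your result, though, errors would have to be widespread, confident and consistent within families. Poor predictions usually have low confidence or high alignment error, which your filters remove, and solved nucleoproteins from several major families show the kind of compact, largely helical cores that AlphaFold2 handles well. A few misplaced arms or domains are likely, but wholesale invention of folds is not. Relatives do share sequence information during prediction, so comparing a few models with available structures is a useful check.

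At the filter, proteins with long disordered tails may drop out despite having good cores. Having 3,486 pairs implies that all 84 passed, and any that fail would simply narrow the set your conclusion covers. FATCAT then leaves unmatched tails out of the alignment and absorbs hinge differences as twists. What survives is mainly similarity of the folded cores, with little information about open or closed states.

Each alignment finally becomes a P-value, which depends partly on length and is not a true distance. Very similar pairs can crowd together near zero, and Ward clustering will impose groups on any input. This could rearrange fine branches, but it is unlikely to recover families whose labels were added afterwards from a different protein. Because principal component analysis uses the same matrix, its agreement shows only that the pattern is not peculiar to Ward's method.

You could conclude that predicted nucleoprotein structures are generally more alike within families than between them, with a broad division between segmented and non-segmented viruses, in agreement with polymerase taxonomy. That is a sound basis for organising the set. Inspect the exceptions individually, and avoid reading branch lengths as evolutionary distances.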